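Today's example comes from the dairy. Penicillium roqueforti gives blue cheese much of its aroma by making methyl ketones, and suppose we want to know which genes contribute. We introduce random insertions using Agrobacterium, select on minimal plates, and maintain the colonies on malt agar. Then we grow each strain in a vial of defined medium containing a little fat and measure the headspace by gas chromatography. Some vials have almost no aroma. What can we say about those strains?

Very little, until we know they can feed themselves. You will object that they grew on minimal plates. But they grew in company, among bacteria and untransformed hyphae that may have supplied a missing nutrient. That mechanism is only a proposal, yet deficient mutants can get through, and malt agar keeps them alive.

Now consider what our vials do. The auxotrophs' share of hits equals their frequency in the collection, times their chance of scoring, divided by the overall hit rate. A starved mold is nearly certain to score. So if, just for the arithmetic, one strain in five hundred is an auxotroph and one in a hundred is a hit, auxotrophs make up a fifth of our hits.

To find the real number, take each hit through a single spore on rich agar and exclude bacteria. Wash its spores, and grow equal inocula alone for a week on rich, minimal and assay media, without antibiotics. Treat the parent likewise. Where only rich medium works, try nutrient pools, then individual nutrients, and see whether biomass and aroma return together.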